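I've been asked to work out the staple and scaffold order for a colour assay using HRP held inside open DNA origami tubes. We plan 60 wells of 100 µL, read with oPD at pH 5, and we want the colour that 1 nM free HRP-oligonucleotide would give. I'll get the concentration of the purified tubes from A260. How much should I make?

One tube per conjugate comes to 6 pmol, but A260 counts DNA, empty tubes included, and tells me nothing about activity. Open tubes can run at about a fifth of the free rate with oPD. Labs get differing results, though, and well-loaded closed cages can be much faster than free enzyme, so I need my own number.

I'll make a small batch with four capture strands and plate it at 0.1–40 nM. Beside it goes 1 nM conjugate mixed with tubes lacking capture strands, in identical buffer and oPD. I'll also load and purify some of those captureless tubes. If they give appreciable colour, enzyme is carrying over and I'll repurify first.

From blank-corrected initial slopes, where rate tracks concentration, I'll calculate r as rate per mole of tubes over rate per mole of conjugate. The wells then need 6 pmol divided by r, which would be 30 pmol if r were 0.2. After confirming the colour at our reading time, I'll order for that amount plus repeats and purification losses.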